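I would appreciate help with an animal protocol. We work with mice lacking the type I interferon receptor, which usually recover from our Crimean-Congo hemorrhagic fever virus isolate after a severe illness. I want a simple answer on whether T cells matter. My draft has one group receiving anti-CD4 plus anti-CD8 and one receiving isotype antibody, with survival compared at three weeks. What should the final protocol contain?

Removing both subsets and counting deaths is the usual first screen, but here it can make important cells look dispensable. For at least one survivable isolate in these mice, either single depletion kills most animals, while double depletion gives better survival, with no significant excess of deaths over controls. Other labs and models yield other patterns, so write a protocol that reveals which one you have.

1. Start with four groups: isotype, anti-CD4, anti-CD8 and both antibodies. This is the most important change, and it is worth doubling the group count. Match sex and cohort, and top up with isotype so that total antibody is equal.

2. Give 200 µg of each assigned depleting antibody intraperitoneally two days before infection and on days 3, 10 and 17 afterward.

3. Reserve extra animals to confirm on day 8 that the liver has lost the targeted subset and, in the single groups, kept the other.

4. Record survival using fixed humane endpoints, and weigh every day. Double depletion makes weight loss worse and longer lasting in this infection.

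5. Measure virus in liver and spleen near day 21. Doubly depleted survivors carry more viral RNA by then, although day 8 shows no clear difference. These samples say nothing about mice that died, and RNA does not prove that live virus remains.

6. Look at the order of the survival curves. Should a single group fare worse than the combined group, repeat the experiment and compare each subset with isotype. Should the combined group do as badly or worse, use the single groups to distinguish one dominant subset from mutual compensation.

If only weight or clearance shifts, follow up a role in recovery. Rule T cells out only when confidence intervals exclude meaningful effects on survival, weight and late clearance. Submit the protocol with four groups and all three outcomes.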